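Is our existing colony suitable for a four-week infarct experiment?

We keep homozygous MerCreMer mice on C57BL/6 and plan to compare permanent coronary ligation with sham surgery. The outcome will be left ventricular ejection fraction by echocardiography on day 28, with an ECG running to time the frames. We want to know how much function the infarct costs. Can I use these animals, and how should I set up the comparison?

Yes, use them. This background causes trouble when the aim is to see heart rate variability fall after infarction in awake, restrained animals. There, C57BL/6 MerCreMer mice change little, while their hybrids with 129/Sv fall by around 60–80% relative to unoperated controls. Findings are mixed across labs, so someone with that aim should compare their own infarcted and sham mice before piloting hybrids.

Your outcome is ejection fraction, and infarction does reduce that in C57BL/6. Crossing would add breeding time and mean losing about half the infarcted animals, for no benefit to your question. The ordinary design will do.

1. Calculate group sizes from the smallest ejection fraction difference that matters and your facility's measurement spread. Add your usual allowance for surgical deaths.
2. Take baseline scans, then randomise to ligation or sham, balancing sex and age.
3. Give shams the same thoracotomy, analgesia and aftercare, leaving the artery untied.
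4. On day 28, acquire long-axis B-mode loops. Keep body temperature and any anaesthesia consistent, and note heart rate, because these affect measured function.
5. Have someone blind to group trace the cavity at end diastole and end systole over at least three cycles. Avoid deriving volumes from a single M-mode line, since an infarcted ventricle contracts unevenly.
6. Calculate EF = 100 × (EDV − ESV)/EDV, where EDV and ESV are the end-diastolic and end-systolic volumes. Average the cycles to obtain one value per mouse.
7. Confirm the scars histologically and account for all deaths and exclusions.
8. Report the difference between ligated and sham mice, with its confidence interval, as the function lost to infarction.

Go ahead and schedule the surgery with your C57BL/6 colony.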